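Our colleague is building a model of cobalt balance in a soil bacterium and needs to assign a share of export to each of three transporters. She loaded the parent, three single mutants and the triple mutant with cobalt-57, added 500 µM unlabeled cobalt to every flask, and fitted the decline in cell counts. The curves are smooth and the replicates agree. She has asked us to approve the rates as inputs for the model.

Most people would subtract each mutant's rate from the parent's and credit the difference to the missing transporter. That can misassign the shares, because 500 µM may be harmless to the parent yet overload a mutant. Accumulated cobalt could inhibit the cells or dilute their tracer, and the model would count either effect as lost export capacity.

Before we approve, she should measure all five strains' half-inhibitory concentrations for growth. She should then test several chases, starting near a tenth of each value and including a shared, well-tolerated dose in large excess over tracer. Total cellular cobalt must be measured by ICP-MS before and after each one.

She can then fit C(t) = C0 × exp(−kt) and compare k and retained label alongside unchased controls. Doses at which label loss slows while total cobalt soars should be excluded. Her model must also treat tracer flux as total flux times the labeled fraction of the exportable pool.

This slowdown rests on limited evidence with zinc, so the dose series must establish whether cobalt behaves similarly.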